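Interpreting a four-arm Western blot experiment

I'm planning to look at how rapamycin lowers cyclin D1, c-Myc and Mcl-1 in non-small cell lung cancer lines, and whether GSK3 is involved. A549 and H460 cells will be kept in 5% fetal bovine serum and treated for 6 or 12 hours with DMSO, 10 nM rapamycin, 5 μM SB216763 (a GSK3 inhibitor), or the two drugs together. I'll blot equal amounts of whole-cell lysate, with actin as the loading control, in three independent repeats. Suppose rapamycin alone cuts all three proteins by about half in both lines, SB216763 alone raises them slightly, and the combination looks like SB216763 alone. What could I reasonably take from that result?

I start with where each band comes from. These proteins are made rapidly and destroyed within roughly half an hour to a few hours, so six hours allows substantial adjustment. Rapamycin could reduce their translation or hasten their destruction, and GSK3 phosphorylation marks all three for ubiquitination and the proteasome. Along the way cyclin D1 can leave the nucleus, while Mcl-1 sits largely on mitochondria, but a properly solubilised whole-cell lysate collects those pools. A halving should therefore reflect less protein.

Could SB216763 simply stabilise the proteins so much that it hides an independent fall in synthesis? That would require greatly lengthened half-lives, which should produce marked accumulation with the inhibitor alone. I see only a slight rise. If the drugs acted independently, I would expect the combination to sit near half the SB216763 level, whereas it matches that level.

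I also wonder whether SB216763 works through another kinase, since it competes with ATP and is not perfectly selective. However, 5 μM is an ordinary cellular concentration for inhibiting GSK3. Another target would have to account for essentially the whole rescue of three established GSK3 substrates in two lines, which is much less likely than the intended action. A structurally unrelated inhibitor such as CHIR99021, or knockdown of both GSK3 isoforms, would firm up the attribution.

I would conclude that rapamycin's lowering of cyclin D1, c-Myc and Mcl-1 in these cells is blocked by SB216763 and most likely requires GSK3 activity. This does not show that rapamycin activates GSK3, because existing activity could be sufficient. GSK3-dependent degradation is the leading explanation, but the blot measures only the balance of production and loss, so I would use a cycloheximide chase and proteasome inhibition before claiming faster turnover.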